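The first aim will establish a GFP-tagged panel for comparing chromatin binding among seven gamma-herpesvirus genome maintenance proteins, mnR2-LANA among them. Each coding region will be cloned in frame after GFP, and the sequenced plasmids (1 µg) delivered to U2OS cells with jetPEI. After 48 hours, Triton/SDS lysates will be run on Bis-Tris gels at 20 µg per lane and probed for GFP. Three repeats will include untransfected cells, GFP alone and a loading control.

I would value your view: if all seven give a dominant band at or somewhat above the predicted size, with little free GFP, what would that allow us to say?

Starting at the plasmid, a frameshift or deletion could give you the wrong product, but sequencing across the inserts and junctions largely excludes that. A frameshift would also usually produce a short fusion. Repeats can contract during bacterial growth, yet that too shortens the protein, so it is a poor explanation for seven bands at or above the predicted size. Acidic, proline-rich and repetitive regions, common in this family, often slow migration in SDS gels, and phosphorylation can add to the shift.

Once translated, each fusion could stay intact or be cleaved. Because GFP is at the N terminus, prematurely terminated products and N-terminal fragments would appear as smaller bands. Fragments without GFP would be invisible, but extensive cleavage should leave their tagged partners, and your dominant large bands argue against that.

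During lysis and transfer, some tightly bound protein may remain in the pellet, and large fusions may transfer less well. SDS should limit the first loss. Either could distort relative intensities, but neither would create a band of the right size that is absent from untransfected cells.

You could say that all seven constructs, including mnR2-LANA, express predominantly as apparently full-length GFP fusions in U2OS cells at 48 hours, with little free GFP to confuse later fluorescence measurements. Somewhat slow migration is expected and is no reason to reclone. The panel is ready for the binding comparison, although the blot itself does not establish equal expression per cell, nuclear localisation or chromatin binding.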